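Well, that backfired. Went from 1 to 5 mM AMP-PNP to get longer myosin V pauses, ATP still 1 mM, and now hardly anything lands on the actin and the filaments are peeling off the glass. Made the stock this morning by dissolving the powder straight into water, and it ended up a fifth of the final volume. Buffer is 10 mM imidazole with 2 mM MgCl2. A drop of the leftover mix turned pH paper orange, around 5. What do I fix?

Fix the pH first. Your AMP-PNP stock almost certainly overwhelmed the 10 mM imidazole, and pH 5 could explain both the poor landing and the peeling. Magnesium is also short: 6 mM total nucleotide leaves almost none of your 2 mM free.

- Remake the stock, since AMP-PNP breaks down in acid. Dissolve it in cold buffer, bring it promptly to pH 7 to 7.5 with KOH, and freeze aliquots. Aim for 100 mM so it barely dilutes the mix.
- Raise MgCl2 to 7 or 8 mM, leaving 1 to 2 mM free.
- Use 25 mM imidazole, and check that the complete mix is near pH 7.4, since magnesium binding releases protons.

In fresh chambers, compare your old 1 mM condition with the corrected 5 mM mix. If the actin stays down but landings remain scarce, suspect the extra ionic strength and cut KCl by about 25 mM, if your recipe allows. If both peel, remake the surface.

More AMP-PNP should make pauses more frequent. It may also lengthen them if a paused head rebinds analog before ATP gets in, but that is uncertain for myosin V, so compare durations in those two chambers. Using 1 mM AMP-PNP with 0.2 mM ATP gives the same 5:1 ratio in your original buffer. If you still need longer pauses, try a lower temperature.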